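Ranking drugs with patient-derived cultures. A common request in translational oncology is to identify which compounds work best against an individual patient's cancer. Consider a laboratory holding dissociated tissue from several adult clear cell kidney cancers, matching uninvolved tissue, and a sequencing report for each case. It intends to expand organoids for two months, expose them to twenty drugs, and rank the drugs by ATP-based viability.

A viability signal sums all living cells in a well, including normal kidney epithelium carried over from surgery. After two months in rich medium, those cells may dominate, and the ranking will then describe their sensitivities.

The main precaution is taken at first plating. Supply EGF, starting at 50 ng/mL, and withhold A83-01 and R-spondin1. Normal kidney benefits from both, whereas adult renal carcinomas generally need neither. The sequencing report is a poor guide here: VHL loss induces EGFR ligands, yet most tumours still require added EGF.

Confirm the choice by seeding tumour and uninvolved cells equally in rich medium and in versions lacking one factor each. Express two-week organoid counts as fractions of each sample's rich-medium count. Useful omissions leave the tumour near one while lowering the normal value. Check morphology, and test the omissions together over several passages.

How much protection this gives in mixed cultures is uncertain. Before dosing, therefore, verify histology, mutations and copy number, including 3p loss, against the original tumour.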